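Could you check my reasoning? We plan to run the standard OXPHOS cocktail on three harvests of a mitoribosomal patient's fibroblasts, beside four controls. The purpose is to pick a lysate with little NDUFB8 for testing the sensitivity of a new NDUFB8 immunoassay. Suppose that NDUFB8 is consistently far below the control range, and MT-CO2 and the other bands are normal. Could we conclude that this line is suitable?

That pattern catches my eye, because a surviving component is easily mistaken for a functioning whole. Cohesin researchers meet something similar when DNA that clings through cold washes is counted as fully loaded into the protein ring, although loading may have stalled partway. In cells like yours, MT-CO2 can remain normal despite deficient complex IV, so a combined defect can look confined to complex I.

To do harm, though, the reassuring band has to support some part of your decision. You need a sample that is low in NDUFB8, and you will have measured that very protein. The lysate qualifies whether complex IV works well or badly.

So yes, the line would be suitable. Record its NDUFB8 level relative to the controls, aliquot the lysate as your low-NDUFB8 sample, and go on to the immunoassay.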